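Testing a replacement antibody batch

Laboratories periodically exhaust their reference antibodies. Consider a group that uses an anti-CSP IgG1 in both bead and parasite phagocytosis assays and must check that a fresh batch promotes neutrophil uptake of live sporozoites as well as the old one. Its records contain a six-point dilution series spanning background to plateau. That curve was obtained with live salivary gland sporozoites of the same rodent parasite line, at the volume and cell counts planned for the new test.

An inherited dilution series can mislead when it comes from CSP-coated beads. Beads may greatly understate potency, so a first sporozoite titration with a potent antibody belongs around low ng/mL doses, below the bead detection floor. This group's series, however, was established on live sporozoites under matching conditions, and it needs no downward shift. The group should run both batches side by side at the six recorded concentrations, using one parasite preparation, one neutrophil donor and a no-antibody control. It can then compare midpoints and plateaus against its usual acceptance limits.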